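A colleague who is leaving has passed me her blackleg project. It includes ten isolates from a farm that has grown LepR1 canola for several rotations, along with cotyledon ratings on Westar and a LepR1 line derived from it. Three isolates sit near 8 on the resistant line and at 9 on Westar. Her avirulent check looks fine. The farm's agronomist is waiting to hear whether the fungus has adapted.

Ratings like these can come about in two ways. The fungus may escape recognition by LepR1, or it may be recognised by a plant whose background mounts too weak a response to contain it. Westar-derived lines can do the latter, adding several points for certain avirulent isolates and almost nothing for others. Her check could simply be one of the unaffected ones.

So I need a host on which the two explanations predict different things. I will order verified homozygous LepR1 seed in Topas, with Topas itself, and confirm that several avirulent references give roughly 2–5 on the differential while a virulent one tops 8. For each farm isolate, I will read about 32 lesions on eight plants per line at 10 and 14 days, repeating if Topas itself does not exceed about 8.

If the three have escaped recognition, both lines should collapse. If the LepR1 line clearly holds, they are avirulent. I cannot shortcut this by subtracting points, as the effect is uneven, unexplained and documented for few isolates. Today I will tell the agronomist that the question is open in both directions.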